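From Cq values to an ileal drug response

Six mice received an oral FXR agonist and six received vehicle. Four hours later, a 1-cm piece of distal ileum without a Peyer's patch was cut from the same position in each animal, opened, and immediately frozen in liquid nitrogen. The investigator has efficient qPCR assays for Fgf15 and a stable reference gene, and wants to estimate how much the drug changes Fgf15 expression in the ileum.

Most people would homogenize each whole piece and calculate 2^−ΔΔCq. To see whether that is justified, follow the transcripts from the animal to the tube.

Suppose that villi hold V target transcripts at baseline and the rest of the wall holds W. Let treatment multiply these by F and G, respectively. If a proportion r of the villi reaches the lysate in both groups, the normalized fold change is

R = (rVF + WG) / (rV + W).

In overnight explant culture, villi are shed into the medium and r falls. As it approaches zero, R approaches G, and a response confined to villi disappears. That is why cultured explants need their shed villi pelleted and measured separately.

These pieces, however, went directly from the mouse into liquid nitrogen. There was no culture in which to lose villi, so r is essentially 1 and

R = (VF + WG) / (V + W).

This is exactly the change in whole ileum that the investigator wants. F can be larger in patch-bearing segments for some stimuli, but every piece here is of the same type. The usual procedure therefore applies.

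1. Homogenize each frozen piece in lysis buffer without letting it thaw first.
2. Purify the RNA, check its integrity, and reverse-transcribe equal amounts.
3. Measure both genes. Because product doubles each cycle, starting quantity is proportional to 2^−Cq.
4. Calculate ΔCq = Cq(Fgf15) − Cq(reference) for each mouse, which cancels differences in input.
5. Subtract the vehicle group's mean ΔCq from the treated group's mean to obtain ΔΔCq. Then R = 2^−ΔΔCq.
6. Compare the two sets of six ΔCq values with an unpaired test, and transform the confidence limits in the same way.

One homogenate per mouse answers the question.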